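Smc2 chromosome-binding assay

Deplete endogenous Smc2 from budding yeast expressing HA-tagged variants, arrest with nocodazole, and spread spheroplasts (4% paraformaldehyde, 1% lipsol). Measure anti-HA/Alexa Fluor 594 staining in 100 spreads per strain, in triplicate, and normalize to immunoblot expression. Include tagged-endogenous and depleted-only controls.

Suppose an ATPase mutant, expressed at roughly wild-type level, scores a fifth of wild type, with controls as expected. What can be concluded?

I imagine the mutant Smc2 in a cell depleted of its endogenous competitor. Nocodazole holds that cell in mitosis whether or not condensin works, so mutant and wild type should encounter chromosomes at the same stage.

The molecule then waits through spheroplasting before meeting detergent and fixative almost together. A weakly attached complex could wash away before being crosslinked. To explain a fivefold gap, though, the mutant would have to be lost much more readily than identically handled wild type, which would itself indicate less stable association.

Could dividing by immunoblot expression mislead me? It could if binding were saturated and the mutant greatly overexpressed, but creating this result would take about fivefold excess. With expression near wild type, the divisor is close to one. Even a rough 30% blot error leaves the mutant at about 15–30% of wild type.

With the controls behaving, I conclude that the mutation strongly reduces stable association of Smc2 with mitotic chromosomes, to about a fifth by this assay, and that low expression is not the cause. This supports a requirement for a normal ATPase cycle, without distinguishing defective complex assembly, loading or retention.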